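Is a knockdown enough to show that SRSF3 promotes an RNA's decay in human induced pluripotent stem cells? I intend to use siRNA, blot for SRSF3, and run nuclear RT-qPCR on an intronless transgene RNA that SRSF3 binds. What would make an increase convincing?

The usual move is a second siRNA, but both could remove decay machinery. SRSF3 knockdown can lower the exosome adaptor NEXT, as it does in HeLa cells, so find out whether your stem cells respond likewise.

Blot its components, RBM7, ZCCHC8 and MTR4, and assay its substrate proEXT1 in nuclear RNA. If all four are unchanged, and depleting the exosome subunit RRP40 raises proEXT1, read your result as usual. Failing that, keep both direct targeting and machinery loss in your conclusion, despite the binding, until an experiment that preserves NEXT distinguishes them.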